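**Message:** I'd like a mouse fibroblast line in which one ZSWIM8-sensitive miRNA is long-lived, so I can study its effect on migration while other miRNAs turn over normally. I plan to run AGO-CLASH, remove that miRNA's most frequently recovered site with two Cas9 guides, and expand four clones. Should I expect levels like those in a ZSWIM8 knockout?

**Reply:** You would be inferring what a molecule does from evidence that it's there. Presence can look convincing while some further condition goes unmet. Bacteria given a working partition gene beside their defective one can show normal protein levels and, for reasons unknown, still fail to share out their chromosomes.

A frequent chimera puts your miRNA at a site, but most such sites are ordinary targets. What probably sets a trigger apart is extensive 3′ pairing that alters AGO's conformation. Your clones could easily have unchanged miRNA, and normal migration would then tell you nothing about it. Other groups' findings are mixed, so check before building the line.

Choose among all the bound sites, without a high count threshold. Insist on a perfect seed match, no more than seven mismatches in a row after it, six pairs in a row within the last 13 nucleotides, and conservation of both paired segments. Rank on predicted binding energy for the miRNA's 3′ region by itself. Screen the best three by CRISPRi, then delete the site that responds. If removing ZSWIM8 still raises the miRNA in that clone, look for a second trigger and combine the deletions.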